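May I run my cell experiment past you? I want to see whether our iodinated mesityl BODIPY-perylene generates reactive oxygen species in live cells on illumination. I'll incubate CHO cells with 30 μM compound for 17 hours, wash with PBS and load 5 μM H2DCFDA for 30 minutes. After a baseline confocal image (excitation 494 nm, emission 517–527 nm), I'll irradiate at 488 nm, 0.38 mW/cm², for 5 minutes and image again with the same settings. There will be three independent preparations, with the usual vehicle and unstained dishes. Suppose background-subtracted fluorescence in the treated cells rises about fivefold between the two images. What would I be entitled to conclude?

Let's imagine that the fivefold rise has misled us and work backwards. Could light alone have done it? The fluorescent product, DCF, absorbs at 488 nm and can promote further oxidation of the probe. But 0.38 mW/cm² for 300 seconds is only 0.11 J/cm², a gentle dose. The reduced probe barely absorbs there, and cellular flavins absorb weakly compared with an iodinated BODIPY accumulated overnight. We might expect some drift, including a contribution from the confocal scans, but fivefold is unlikely with modest laser settings. Probe-loaded vehicle cells given the same light and scans will measure that contribution directly.

What would vehicle and unstained dishes miss? The compound could itself become brighter in the green channel, through loss of iodine or oxidation of the perylene. Steady fluorescence would only raise the baseline and shrink the fold change. To mislead us, new photoproduct would have to supply four times the entire starting signal. That seems unlikely at this dose, although an irradiated dish with compound but no probe is an easy check.

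Finally, we should ask what oxidises the probe. It responds to several oxidants, reacts poorly with singlet oxygen directly, and can donate electrons to an excited sensitiser. That last route could contribute, but in aerated cells oxygen competes efficiently for the triplet, and the radicals formed by electron transfer tend to make superoxide anyway. This limits what we can say about mechanism more than it threatens the qualitative finding.

Provided the irradiated vehicle cells rise much less, as I expect, we can conclude that the compound causes light-dependent oxidation in live CHO cells, which is good evidence of photosensitised reactive oxygen species generation. We cannot translate that into five times more reactive oxygen species, identify singlet oxygen specifically, or infer cell killing.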